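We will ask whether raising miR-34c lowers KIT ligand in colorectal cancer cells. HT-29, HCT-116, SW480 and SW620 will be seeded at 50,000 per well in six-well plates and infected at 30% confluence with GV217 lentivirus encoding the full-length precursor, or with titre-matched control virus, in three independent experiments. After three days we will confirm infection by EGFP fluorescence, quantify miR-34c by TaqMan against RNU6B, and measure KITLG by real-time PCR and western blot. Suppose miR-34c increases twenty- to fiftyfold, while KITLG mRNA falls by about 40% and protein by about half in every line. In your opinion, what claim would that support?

The design links a verified rise in miR-34c to a fall in both KITLG message and protein, repeated across four lines and three experiments. The titre-matched control accounts for infection and EGFP expression, and a twofold change is a reasonable size for microRNA regulation.

One might ask whether the precursor crowds other microRNAs out of shared machinery such as Exportin-5 or Argonaute. That would require it to take up a large share of the cell's capacity, whereas miR-34c is generally scarce in colorectal cancer cells, so a twenty- to fiftyfold rise should still leave it a modest part of the total pool. Competition would also tend to release microRNA targets from repression and raise their expression. To lower KITLG, it would have to act indirectly, and to a similar extent in all four lines. That is too unlikely to alter the interpretation.

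The result would support the claim that raising miR-34c lowers KIT ligand expression in these colorectal cancer lines, by about 40% for mRNA and half for protein, whether through direct binding or an intermediate.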